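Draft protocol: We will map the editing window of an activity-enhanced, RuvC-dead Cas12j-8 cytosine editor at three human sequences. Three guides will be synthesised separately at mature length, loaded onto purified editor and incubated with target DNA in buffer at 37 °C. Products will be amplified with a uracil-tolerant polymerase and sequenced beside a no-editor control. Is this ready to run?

Comments: Deaminated templates can stall proofreading polymerases, but your uracil-tolerant enzyme removes that concern.

Supplying finished guides does a job on behalf of a disabled protein, and such help can prove unnecessary when a biochemical requirement is assumed to hold in cells. In HEK293T cells, for instance, this editor can use a plain three-spacer array about as well as single guides, for unknown reasons.

That shortcut, however, is a finding about cells, and your reaction contains purified protein in buffer. This is exactly the setting in which Cas12j needs RuvC to process an array. Mature guides are the right choice, so proceed as drafted.

1. Load the editor with each mature guide.
2. Add target DNA and incubate at 37 °C beside the no-editor control.
3. Amplify with the uracil-tolerant polymerase and sequence.
4. Subtract background and plot C-to-T conversion by position.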